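A urine analyst naturally assumes that dividing by osmolality, the total concentration of dissolved particles, corrects for drinking. Yet some signals do not dilute with the urine. If such a signal stays flat while osmolality falls fourfold, it seems to quadruple. Any quotient can mislead when its denominator changes in an unexpected way.

**Worked case.**

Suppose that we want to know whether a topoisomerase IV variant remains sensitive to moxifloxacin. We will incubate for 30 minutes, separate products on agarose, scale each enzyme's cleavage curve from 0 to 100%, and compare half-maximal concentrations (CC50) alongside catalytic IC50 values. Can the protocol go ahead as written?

The scaling gives each sample its own denominator, and a small denominator makes a feeble signal look large. Here the cleavage maximum stands where osmolality stood. An enzyme that breaks hardly any DNA still reaches 100%, and its resistance disappears from the graph.

Amend the protocol, because resistance through lost maximal cleavage can coexist with a normal IC50 and a reduced CC50. Whereas the analyst can exclude troublesome signals, here the denominator is itself the evidence. Match enzyme and DNA amounts, confirm drug-free activity, and titrate to saturation. Fit linear plasmid as a percentage of input, with each enzyme's own baseline. Divide the variant's net plateau by wild type's, and require preserved height as well as potency before declaring sensitivity.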